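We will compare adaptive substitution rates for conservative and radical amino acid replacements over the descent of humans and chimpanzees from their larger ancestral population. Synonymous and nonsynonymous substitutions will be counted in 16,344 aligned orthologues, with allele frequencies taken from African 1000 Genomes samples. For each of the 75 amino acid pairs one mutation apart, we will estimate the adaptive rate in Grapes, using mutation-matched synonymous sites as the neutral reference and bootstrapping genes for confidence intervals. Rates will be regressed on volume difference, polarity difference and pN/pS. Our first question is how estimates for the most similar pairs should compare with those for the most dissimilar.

We expect the most similar pairs to have the highest adaptive rates, with estimates falling as volume and polarity differences increase and rising with pN/pS. A small chemical change is more likely to improve a protein without disrupting its folding or interactions, whereas a large one is usually harmful.

We have to consider whether population shrinkage could produce this pattern by itself. Grapes uses present polymorphism to predict nonadaptive divergence and assigns the remainder to adaptation. If populations were larger during much of the divergence, slightly deleterious mutations fixed less often than present polymorphism implies. The method then subtracts too much and underestimates adaptation.

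That error scales roughly with the nonadaptive rate, which is highest for similar, weakly constrained pairs. As a rough illustration, a 20% overprediction would remove 0.10 from the adaptive estimate of a conservative pair whose nonadaptive rate is 0.5, but only 0.02 from a radical pair whose rate is 0.1. Contraction therefore works against the trend we expect. Creating it artificially would require the effective size reflected in polymorphism to exceed that during divergence, the opposite of the history here.

If similar pairs show higher rates, with bootstrap intervals on the slopes excluding zero, we will read this as a real difference in adaptive rate, probably somewhat understated.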